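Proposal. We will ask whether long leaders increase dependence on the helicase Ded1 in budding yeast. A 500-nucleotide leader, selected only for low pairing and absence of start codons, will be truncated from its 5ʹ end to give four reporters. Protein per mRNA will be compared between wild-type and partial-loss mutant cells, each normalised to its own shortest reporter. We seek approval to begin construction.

Review. The obvious objection, that the mutant translates everything poorly, is met by normalising within each strain.

My concern is that the reporters are increasing portions of one computer-selected sequence. Any incidental feature of that selection rises in step with the intended variable, and a mutant could be responding to either. Low-pairing designs can be rich in short cytosine-containing motifs reported to repress initiation in yeast. These would probably steepen the wild-type curve. Whether the mutation changes their effect is unknown, so they cannot be assumed to cancel between strains. Sensitivity to motifs, or to the four different cap ends, could be reported as a need for Ded1 over long distances.

I recommend redesign before construction, so that accumulating C-rich motifs cannot pose as length. Exclude them during optimisation and check the finished junctions. Place all added sequence between an invariant first 45 nucleotides and an invariant start codon context. Run the wild type first, using a roughly twofold decline from 50 to 500 nucleotides as a provisional guide. If it is much steeper, replace suspect segments without changing their length before interpreting the mutant.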